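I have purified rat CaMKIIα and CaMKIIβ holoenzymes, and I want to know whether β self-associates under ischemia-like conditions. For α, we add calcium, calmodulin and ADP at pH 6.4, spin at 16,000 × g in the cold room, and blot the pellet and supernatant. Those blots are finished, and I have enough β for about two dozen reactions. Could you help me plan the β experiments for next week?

Book an ultracentrifuge. Induced β clusters largely stay in the supernatant at 16,000 × g, probably because they are smaller or less dense than α clusters. Your usual spin could therefore give a false negative while α works perfectly.

1. Pre-clear both stocks at 100,000 × g for 45 min at 4 °C to remove existing aggregates.
2. Incubate 0.5 µM kinase for 5 min at room temperature in low-salt buffer, pH 6.4, with 2 mM CaCl2, 1 µM calmodulin, 1 mM ADP and 10 mM MgCl2.
3. Make controls at pH 7.4 with EGTA, leaving out calcium, calmodulin and ADP.
4. Spin equal volumes at 100,000 × g for 30 min at 4 °C.
5. Quantify pellet (P) and supernatant (S). Report P/(P + S) for induced and control reactions, plus their ratio.

Some free holoenzyme may pellet, but your controls measure that. Expect β to respond less than α even so. This force is a working condition and has not been optimized, so run parallel reactions at 16,000 × g to compare recovery of your two isoforms.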